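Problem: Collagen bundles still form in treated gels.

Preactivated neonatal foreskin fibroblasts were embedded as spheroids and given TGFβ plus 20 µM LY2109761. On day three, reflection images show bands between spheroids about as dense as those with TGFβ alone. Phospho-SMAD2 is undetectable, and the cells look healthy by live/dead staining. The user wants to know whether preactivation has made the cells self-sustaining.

Likely cause: The inhibitor may be producing the bands. At 20 µM it can induce remodeling through MEK–ERK, although about 2 µM is suppressive. Neither a SMAD blot nor a viability stain detects this reversal.

Remedy: Lower the dose first. Repeat with threefold dilutions from 20 down to 0.25 µM, or try 2 and 5 µM if spheroids are scarce. Simply halving to 10 µM is unreliable, because the turning point is poorly defined. Add drug 90 minutes ahead of TGFβ and keep DMSO identical, at most 0.2%. Include vehicle, TGFβ alone and inhibitor alone, especially at 20 µM.

Interpretation: If bands fade at lower doses and appear with 20 µM alone, the drug explains your result. Continue at the lowest dose that blocks bands and SMAD without raising phospho-ERK relative to total ERK or killing cells.

Follow-up: See whether a nontoxic dose of the MEK inhibitor PD0325901 removes the bands. This cannot identify their source, because MEK inhibition also blocks TGFβ-driven remodeling. Switching to GW788388 is no shortcut, since it also rebounds.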